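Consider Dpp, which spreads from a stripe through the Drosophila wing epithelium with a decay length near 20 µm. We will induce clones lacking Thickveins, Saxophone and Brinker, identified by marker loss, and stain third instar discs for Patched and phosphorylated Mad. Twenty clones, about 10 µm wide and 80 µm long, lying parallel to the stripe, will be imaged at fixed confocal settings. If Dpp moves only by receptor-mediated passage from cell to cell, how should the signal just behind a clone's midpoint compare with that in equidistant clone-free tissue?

Thickveins and Saxophone are the type I receptors through which Dpp causes Mad to be phosphorylated. Cells lacking both cannot respond, and under the proposed mechanism they cannot pass Dpp onward either. Such cells would normally be eliminated from the wing pouch because Brinker rises when signalling is lost, but removing Brinker as well lets them remain as an obstacle. Patched marks the stripe where Dpp is made, providing a line from which to measure distance, while phosphorylated Mad reports the Dpp reaching the normal cells around each clone.

If receptor-mediated passage is the only route, Dpp can reach the tissue behind a clone only by travelling around its ends. Whether that detour fills in the deficit depends on its length relative to the decay length. In clone-free tissue, Dpp crosses the equivalent 10 µm directly. To reach the point behind the clone's middle, it must pass one end and then travel about 40 µm sideways, roughly two additional decay lengths. This gives an attenuation of about e⁻², or 0.14. Supply from both ends raises the figure and spreading in two dimensions lowers it, so it is only a rough guide.

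Could signal left from before the clone formed conceal the deficit? A clone takes days to grow to this size, whereas Dpp and phosphorylated Mad turn over within hours or less, so the staining reflects the present supply.

The phosphorylated Mad signal just behind the midpoint should therefore be much weaker than in equidistant clone-free tissue, very roughly a tenth to a fifth as strong after background subtraction. This shadow should be deepest at the middle, fade towards the ends, and be clearest behind clones near the stripe, where the comparison signal is strong.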